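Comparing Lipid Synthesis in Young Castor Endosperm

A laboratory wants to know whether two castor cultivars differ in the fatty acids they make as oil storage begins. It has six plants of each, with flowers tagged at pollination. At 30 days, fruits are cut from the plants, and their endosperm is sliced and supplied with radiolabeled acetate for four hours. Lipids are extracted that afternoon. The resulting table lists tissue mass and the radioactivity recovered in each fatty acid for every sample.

Data of this kind arise because freshly cut endosperm keeps making lipids for some hours. It builds the supplied acetate into new fatty acids, so the label distinguishes synthesis during the incubation from oil already stored.

Before accepting the sampling age, ask whether a treated seed has to go on developing on the plant. When castor seeds are injected with Agrobacterium and left for three weeks, almost none treated at 20–30 days reach harvest. Such experiments are best started at about 40 days, and even then lose half or more of their fruits. Here the fruit is picked before treatment and extracted the same day. Abortion cannot remove any treated samples, so 30 days, the age the question concerns, is the right choice. Moving to day 40 would measure peak synthesis and miss its onset.

The standard procedure therefore applies.

1. Open spare fruits to check that both cultivars are beginning to store oil, since cultivar and temperature can shift development.
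2. Pick fruits from every plant at the same time of day, and promptly cut the endosperm into slices of even thickness.
3. Weigh equal portions into the same buffer with equal amounts of labeled acetate. Include heat-killed tissue as a blank.
4. Shake gently for four hours at a constant temperature. Stop extra portions earlier to check that incorporation is roughly linear with time.
5. Rinse the slices, stop enzyme activity with hot isopropanol, and extract the lipids.
6. Prepare fatty acid methyl esters, separate them by chromatography, and count the label in each.
7. Subtract the blank. Divide by tissue mass and time to obtain incorporation rates, and divide each fatty acid's counts by the total to obtain its share.
8. Average portions from the same plant, then compare cultivars using plants as replicates and report confidence intervals.

The conclusions describe early synthesis. The composition of mature oil requires its own measurement.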